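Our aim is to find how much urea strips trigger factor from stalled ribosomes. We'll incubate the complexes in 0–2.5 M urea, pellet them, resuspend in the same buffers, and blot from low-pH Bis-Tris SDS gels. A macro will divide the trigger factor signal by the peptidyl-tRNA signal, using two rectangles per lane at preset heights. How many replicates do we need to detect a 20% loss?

Before counting replicates, look at your denominator. It is a conjugate, measured at one location after a range of treatments. Conjugates do not always lose the effects of their history in sample buffer, and if a treatment moves a band, the resulting measurement error repeats in every replicate.

In your case, the reference band could slide partly out of its rectangle in the middle lanes. The ratio would then be too high, hiding a real loss of trigger factor, and more replicates would only make the wrong value look precise.

Peptidyl-tRNA can migrate faster on these gels after exposure to intermediate urea concentrations. The cause is unknown and the evidence comes from one nascent protein, so begin with a pilot series. Split each sample after treatment, digest one half with RNase A, and run the halves together. A dip that gives way to a level row of free chains depends on the tRNA, and should not be scored as cleavage or unfolding. Reset the macro's rectangles to follow the undigested band in each lane. Then estimate the scatter of the corrected ratios from three independent preparations, and use that to calculate your replicate number.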